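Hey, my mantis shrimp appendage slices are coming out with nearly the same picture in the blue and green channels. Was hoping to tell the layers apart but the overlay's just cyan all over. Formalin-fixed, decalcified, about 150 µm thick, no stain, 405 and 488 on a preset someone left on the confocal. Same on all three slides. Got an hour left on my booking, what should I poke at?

Most likely the preset is collecting overlapping signal, with both lasers on together and broad 405-excited fluorescence spilling into green. Formalin background is next, followed by saturation or display scaling.

1. Spend five minutes on the quickest test: turn off the 488 and watch green. If it barely changes, that channel is mostly seeing 405-excited light.
2. Switch to sequential scanning, with 405 alone collecting about 420 to 470 nm and 488 alone collecting 500 to 550 nm. Check that each channel uses its intended detector.
3. Set the pinhole to 1 Airy unit, focus 10 to 20 µm into the slice, and lower the gain until nothing saturates. View the channels separately in greyscale.
4. Add 561 excitation, collecting 575 to 630 nm, and 633 or 640 if available. Sclerotised layers often separate better in red.
5. If they still match, the overlap is probably real, from fixation and the cuticle's own broad fluorescence. Take a lambda scan at 405 if you can, and try reflection or transmitted light, which can distinguish layers by texture.

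Keep the last 15 minutes for saving raw stacks, since a blue to green ratio in Fiji may reveal boundaries the overlay hides. Next time, compare an unfixed slice, and try polarised light for fibre orientation. Decalcification has also removed the mineral differences between layers, so keep one piece mineralised.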